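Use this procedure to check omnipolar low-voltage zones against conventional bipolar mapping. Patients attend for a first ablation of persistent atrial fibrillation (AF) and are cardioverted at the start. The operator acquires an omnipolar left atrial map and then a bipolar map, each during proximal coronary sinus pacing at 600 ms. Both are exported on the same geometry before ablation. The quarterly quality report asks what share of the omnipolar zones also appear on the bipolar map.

1. Confirm the rhythm and rate in both exports. When zones are mapped during AF, a slow reference can hide tissue that loses voltage only at high rates, and an additional 250 ms map is needed. Here both maps were paced at 600 ms, so rate cannot explain a disagreement. Proceed with the direct comparison.
2. Check that coverage and point density are similar, because a poorly sampled region can mimic a missing zone.
3. Pair points no more than 3 mm apart along the surface, so that each pair represents nearly the same tissue.
4. Outline areas below 0.5 mV on each map. A common threshold keeps the definition of a zone consistent.
5. Divide the number of omnipolar zones with a bipolar match by the total assessed, and list the others as not reproduced. Repeat with stricter and looser overlap requirements to show how much the matching rule matters.
6. Describe the result as agreement at 600 ms, since voltage agreement alone does not establish fibrosis.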